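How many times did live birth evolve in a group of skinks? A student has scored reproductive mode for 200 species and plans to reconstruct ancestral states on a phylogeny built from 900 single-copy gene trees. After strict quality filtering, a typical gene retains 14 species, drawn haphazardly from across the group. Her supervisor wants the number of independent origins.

Measure the absences before building the tree: here they are 93% per gene, and scattered.

1. Which methods should she run?

She should run Asteroid, unweighted ASTER and ASTRAL-III, adding Asteroid's splits to ASTRAL-III's search because that program can struggle above 90%.

2. Why not simply use hybrid weighted ASTRAL?

It leads with scattered absences up to about 60%, but limited evidence suggests it can trail ASTRAL-III near 80%. Misplaced species can create or erase apparent origins.

3. What should she report?

She should count origins on each tree and flag any that depend on conflicting clades.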